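Dear student,

A signal with several contributors overstates whichever one we name it after. Yeast geneticists stain the protein RPA to gauge how far broken DNA ends have been trimmed. Yet RPA also forms unexplained clumps, even in mutants that cannot trim. A strain with more clumps can thus seem to trim more than it does. Keep that in mind as we turn to your project.

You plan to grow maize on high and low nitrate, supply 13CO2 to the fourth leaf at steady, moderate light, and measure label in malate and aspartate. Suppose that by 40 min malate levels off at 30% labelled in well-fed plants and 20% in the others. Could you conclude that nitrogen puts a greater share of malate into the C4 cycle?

Your endpoint adds up label however it arrived, so a change in any contributor will move it. Cycle malate is your trimmed DNA, and your clumps are probably other malate that labels over minutes. Each plateau is an upper bound, and nitrate might have changed only the excess. Laboratories disagree about how much excess there is, so find out in both treatments.

Aspartate is nearly all photosynthetic and can time the fast pool for you. Quench replicates at 0, 5, 10 and 20 s, and regress the unlabelled percentage of malate on that of aspartate across individual samples. The active percentage is 100 minus the intercept. Set it beside each plateau, with its confidence interval, and credit nitrogen only if the difference survives.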